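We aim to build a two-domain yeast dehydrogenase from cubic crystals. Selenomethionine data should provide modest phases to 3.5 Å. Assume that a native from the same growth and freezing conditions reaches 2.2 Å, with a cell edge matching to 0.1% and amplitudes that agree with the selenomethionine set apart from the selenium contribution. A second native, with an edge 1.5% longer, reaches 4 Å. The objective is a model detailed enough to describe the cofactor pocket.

Use the 2.2 Å native for ordinary phase extension. Preferring a close-cell, lower-resolution partner matters when weak phases must be averaged between different cells through an assumed operator, where a sharp but shrunken crystal may give an unusable map. This native is isomorphous with the phased crystal, so the phases transfer directly and no operator between cells is involved. We will index both sets consistently, pair the experimental phases with the native amplitudes, extend gradually from 3.5 to 2.2 Å with solvent flattening and histogram matching, and build in that map.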